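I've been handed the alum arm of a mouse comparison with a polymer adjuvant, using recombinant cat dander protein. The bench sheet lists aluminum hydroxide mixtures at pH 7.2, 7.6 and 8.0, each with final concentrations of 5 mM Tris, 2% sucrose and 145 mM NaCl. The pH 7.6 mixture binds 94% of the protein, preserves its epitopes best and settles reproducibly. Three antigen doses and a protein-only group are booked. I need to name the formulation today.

Could this choice shortchange alum? That can happen when chasing adsorption leads to a nearly salt-free buffer, where the gel binds well but may immunize poorly. Here, though, every mixture contains 145 mM NaCl, and that is the final concentration with the gel included. Ionic strength is therefore about 150 mM, already physiological. I have no reason to reformulate or add a salt comparison. I'll take the pH 7.6 mixture for its binding and intact epitopes, keep the preparation times consistent, and run the groups as booked.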